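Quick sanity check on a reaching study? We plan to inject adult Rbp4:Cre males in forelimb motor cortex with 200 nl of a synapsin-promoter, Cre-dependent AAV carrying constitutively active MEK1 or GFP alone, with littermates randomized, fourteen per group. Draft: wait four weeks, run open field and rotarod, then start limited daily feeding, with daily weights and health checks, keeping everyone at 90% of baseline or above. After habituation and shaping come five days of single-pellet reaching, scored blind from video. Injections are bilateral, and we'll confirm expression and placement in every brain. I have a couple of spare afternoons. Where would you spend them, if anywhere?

The videos will register whether a mouse gets a pellet to its mouth. For a difference over five days to mean that MEK1 activity in layer 5 neurons alters skill learning, the construct must act in those neurons, and both groups must be able and willing to reach.

Could it be acting somewhere else? Cre activity outside the cortex would matter in a genetic cross, but local injection, Cre dependence and a neuronal promoter together confine expression, and every brain will be examined. Adult delivery removes altered development as an explanation. Bilateral injection covers whichever paw a mouse prefers, and four weeks is a reasonable interval for AAV expression.

Could poor movement pass for poor learning? Open field and rotarod will expose gross impairment, and they come before food restriction, so hunger cannot distort them. They say less about fine dexterity, but the first reaching session shows where each group starts, and the videos preserve how the reaches fail. That distinction needs no additional experiment.

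Will the mice want the pellets? A floor of 90% is fairly mild, so some may be slow to engage. However, both groups get the same regimen, shaping will reveal reluctance before testing, and attempts are visible alongside successes. Daily weights would show if one group tolerated restriction differently.

What about the kinase itself? Sustained MEK signaling can raise excitability, so seizures are a risk. Expression is limited to a local subset of neurons, though, and the animals will be checked daily during restriction and filmed repeatedly. That would not exclude subtle electrical events, but neither would two afternoons of extra watching, and altered excitability would be a possible mechanism of a real treatment effect.

Finally, GFP littermates share the surgery and viral exposure, while randomization and blind scoring protect the comparison. Fourteen per group could miss a small effect, which spare afternoons cannot remedy.

I see no gap that this time would usefully close. Run the study as drafted and spend the afternoons on something else.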